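Adding pyoverdine to Pseudomonas putida is meant to test whether this iron-gathering pigment prompts its own manufacture. With ferric chloride in neutral phosphate medium, untreated bacteria lack accessible iron and already make plenty, which conceals the induction. Fresh ferrous sulfate keeps their output low and lets it show.

Modelling a G protein-coupled receptor alone in AlphaFold 3 is meant to give its unpartnered shape. The program, however, can lodge the receptor's tail where a partner would bind, probably favouring the open form. The proposed repair is to predict again without the tail. Both baselines can already contain something like the influence they are supposed to lack.

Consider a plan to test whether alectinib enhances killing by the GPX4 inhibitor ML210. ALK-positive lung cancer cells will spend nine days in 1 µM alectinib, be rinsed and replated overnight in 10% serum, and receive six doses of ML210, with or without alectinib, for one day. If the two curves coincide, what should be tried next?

The comparison assumes that one arm lacks a factor to which both have been exposed. If that factor is still at work, supplying it again hides how much it contributes. Residual ALK inhibition here matches the home-made pigment and the misplaced tail, in logic though not in mechanism. Both curves may describe the combination, and a useful partner drug could be abandoned.

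Washed persisters cannot be assumed to have active ALK. Phosphorylation stays down after one drug-free day, perhaps through retained alectinib, and returns by day 15. Unlike changing a salt or a sequence, waiting out the inhibition risks losing the tolerant state under study.

The next experiment is therefore a time course of phospho-ALK over total ALK, on days 0, 1, 3, 7 and 15, with parental and on-drug standards. Repeat both curves at the earliest recovery, blotting at dosing and readout, and retest alectinib tolerance. If tolerance and ML210 sensitivity have faded together, report the question as unresolved.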